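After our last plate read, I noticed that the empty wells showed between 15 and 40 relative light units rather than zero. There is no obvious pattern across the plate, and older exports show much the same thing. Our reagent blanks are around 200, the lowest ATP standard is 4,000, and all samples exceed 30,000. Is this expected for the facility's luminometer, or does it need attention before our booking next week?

Those readings are expected, and the luminometer needs no attention before your booking. Detectors register a few counts even in darkness, so empty wells rarely read zero. A low, patternless background that matches older exports is what a stable instrument should give.

Your lowest standard is 20 times the reagent blank, and 40 units is at most about 0.13% of any sample signal. Subtract the reagent blank as usual, without subtracting the empty wells separately, because the blank already includes that background.

Keep the same settings and plate type next week. It would only be worth telling the facility if empty wells climbed persistently well above their usual range or developed a pattern unrelated to bright neighbouring wells.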